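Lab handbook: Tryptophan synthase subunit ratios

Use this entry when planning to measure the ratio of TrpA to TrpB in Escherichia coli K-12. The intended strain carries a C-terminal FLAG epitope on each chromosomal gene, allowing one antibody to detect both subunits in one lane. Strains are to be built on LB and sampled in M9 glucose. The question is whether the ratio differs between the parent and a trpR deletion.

The ratio comes from two band intensities, both produced by modified proteins that the cell relies on to make tryptophan. It is informative only if those modifications leave the pathway working.

Yeast gives a reason to check. In a prototrophic budding yeast background, C-terminal tags on Arg2 and Arg5,6 are tolerated singly but cause arginine auxotrophy together. After SAM5 deletion, the pair that fails is Arg7 and Arg5,6. Whether tagged TrpA and TrpB do anything similar is an open question.

1. Use separate single-tagged strains where possible. Lysates blotted side by side and normalised to total protein can give the ratio without combining tags.
2. If the ratio must come from one lysate, make two independent double-tagged isolates and sequence the junctions. A second isolate helps expose accidental mutations. Take care to preserve the start of trpA, which overlaps the end of trpB.
3. Assemble untagged and both single-tagged controls for the parent, and another set for the trpR deletion. Success in one genotype does not cover the other.
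4. Wash the cells in M9 salts, because LB supplies tryptophan and would disguise a requirement.
5. Adjust to OD600 0.5, dilute in tenfold steps and spot 3 μL on M9 glucose with and without tryptophan. The supplemented plate distinguishes a tryptophan shortage from general sickness.
6. Continue when both isolates match the controls. If either grows less well without tryptophan, suspend use of the pair, because its ratio may reflect starvation.
7. After a failure, return to single tags. Where both are essential, relocating or replacing one may or may not help, so take the new strain through steps 2 to 6.
8. Measure tryptophan synthesis directly if you will draw conclusions about flux, which colony growth does not establish.

For the trpR comparison, begin with four single-tagged strains, one per subunit in each genotype.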